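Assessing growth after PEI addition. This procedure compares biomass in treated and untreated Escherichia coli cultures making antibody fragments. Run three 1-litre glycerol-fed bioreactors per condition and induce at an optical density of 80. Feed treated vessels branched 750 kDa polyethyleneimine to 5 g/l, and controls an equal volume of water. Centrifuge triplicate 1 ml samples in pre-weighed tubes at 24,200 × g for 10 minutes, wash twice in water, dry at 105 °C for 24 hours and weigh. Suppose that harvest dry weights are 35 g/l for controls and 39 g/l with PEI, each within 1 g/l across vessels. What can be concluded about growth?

These weights do not show that PEI increased growth. The treated cultures give about 4 g/l more dry pellet, but the added polymer could account for all of it.

The difference is larger than the variation between vessels, so the question is what the extra material is. Branched PEI is strongly cationic and binds to negatively charged cell surfaces. It also precipitates extracellular DNA, debris and some proteins that would stay in the supernatant of the controls. These complexes sediment with the cells, water washes do little to dissociate them, and the polymer does not evaporate at 105 °C.

Retained PEI would be unimportant if the dose were small beside the difference being measured. Here, however, 5 mg was added per millilitre and each pellet gained only 4 mg. Retention of 80% of the polymer would explain the whole gain, and less would suffice once precipitated material is included. Growth could therefore be unchanged, slightly higher or slightly lower. Subtracting 5 g/l is not a valid correction, because the retained fraction is unknown.

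To measure the offset, add PEI at 5 g/l to chilled control harvest broth and process it immediately, alongside a portion given the same volume of water. A rise to about 39 g/l would reproduce the difference without any growth. Compare carbon dioxide evolution and glycerol consumption for supporting evidence, since flocculation also distorts optical density and colony counts.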